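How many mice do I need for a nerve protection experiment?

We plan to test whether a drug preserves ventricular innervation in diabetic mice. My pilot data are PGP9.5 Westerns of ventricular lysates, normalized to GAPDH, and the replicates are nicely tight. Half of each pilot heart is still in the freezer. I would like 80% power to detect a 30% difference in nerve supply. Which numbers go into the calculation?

You need a different endpoint first, because a 30% nerve difference won't give a 30% band difference. Cardiomyocytes make most of the PGP9.5 (UCHL1) even in healthy mouse ventricle.

The band's fold change is R = fN + (1 − f)M, where f is the baseline neuronal share and N and M are the neuronal and non-neuronal fold changes. Taking f as a quarter, N = 0.7 and M = 1 gives R = 0.925. That share is only loosely established, but a small shift in muscle expression could erase or mimic your effect. Neither GAPDH nor extra mice will fix that.

Cryosection and post-fix one frozen piece to check fiber preservation. Then stain matched regions for PGP9.5, troponin T and tyrosine hydroxylase as an independent nerve check. Threshold against myocytes in each group, and divide the area of fibers outside myocytes by myocardial area. Record myocyte size too.

Use the between-heart standard deviation, s, of those densities. At a two-sided alpha of 0.05, you need about 16s²/d² mice per group, where d is 30% of the untreated mean density.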